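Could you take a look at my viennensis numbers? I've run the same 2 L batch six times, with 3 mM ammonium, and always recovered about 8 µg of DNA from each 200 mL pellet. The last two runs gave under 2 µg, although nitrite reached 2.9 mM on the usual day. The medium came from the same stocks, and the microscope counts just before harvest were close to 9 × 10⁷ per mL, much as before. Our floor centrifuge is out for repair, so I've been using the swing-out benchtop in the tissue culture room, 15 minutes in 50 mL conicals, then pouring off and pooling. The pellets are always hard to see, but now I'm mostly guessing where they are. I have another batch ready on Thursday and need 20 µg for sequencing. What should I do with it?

Collect Thursday's batch by filtration. Your nitrite and counts are normal, so you're almost certainly losing cells at harvest. They are tiny, and a benchtop swing-out, usually limited to 3,000 to 5,000 × g, leaves many suspended and the rest easily poured away.

1. Filter the whole 2 L onto 0.2 µm PES, using about 500 mL per 47 mm membrane and changing sooner if flow stalls. Keep the filtrate until a count confirms that it's clear.
2. Cut up the membranes and put them straight into your usual lysis buffer, fully covered, since washing cells off first loses material.
3. Extract one and freeze the rest at −80 °C. Quantify by Qubit, expecting up to about 20 µg per membrane at your old recovery, or 80 µg overall.

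If you can't filter, borrow a high-speed centrifuge and use your old settings. Failing that, spin for 45 to 60 minutes at the highest speed your rotor and tubes allow, with gentle braking. Pipette off the supernatant, leaving 1 to 2 mL, then pellet the pooled remainder in a microfuge at 16,000 × g for 15 minutes.

To confirm the cause beforehand, spin 50 mL the current way and count the poured-off liquid. If it holds few cells, test your extraction reagents before committing the batch.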